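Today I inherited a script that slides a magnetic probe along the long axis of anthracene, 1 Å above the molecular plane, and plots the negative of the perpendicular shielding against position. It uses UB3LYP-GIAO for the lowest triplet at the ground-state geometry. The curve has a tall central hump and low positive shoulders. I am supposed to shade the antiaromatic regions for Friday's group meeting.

My first thought is to shade everything above zero. But over each ring center, this curve is simply NICS(1)zz, so it inherits the same error as a single probe. For small acene triplets, UB3LYP comes out around 10–30 ppm higher than full π-space CASSCF. That could account for the shoulders entirely. Closer probe spacing will not help, and finding ⟨S²⟩ near 2 would not clear them.

I need a different wavefunction. A fourteen-electron, fourteen-orbital π space is feasible with 6-311G(d), so I will repeat the scan with state-optimized CASSCF-GIAO in Dalton. I will verify the triplet's symmetry and leading configurations and plot only the orbital contribution. Rings within a few ppm of zero stay unshaded, and their isotropic NICS(0) and NICS(1) should be small too.

If I cannot get the computing time, I will overlay a UHF-GIAO scan with identical coordinates and basis, because UHF generally leans toward aromaticity. I will shade rings where both are clearly positive and mark modest sign disagreements as probably nonaromatic. The gap between the curves is not a rigorous error band.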